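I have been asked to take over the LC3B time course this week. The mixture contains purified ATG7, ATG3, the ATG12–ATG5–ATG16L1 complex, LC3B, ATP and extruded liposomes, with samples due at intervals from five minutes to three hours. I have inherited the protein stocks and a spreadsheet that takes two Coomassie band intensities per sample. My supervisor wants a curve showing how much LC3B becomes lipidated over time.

A quick curve from that spreadsheet could count activation as lipidation. ATG7 first AMPylates LC3B, and this soluble intermediate can land at the same gel position as LC3B-II. Its amount may rise and fall as it is made and consumed, so even the shape of my curve could be wrong. Subtracting one baseline would not repair that.

I therefore need to separate membrane from solution at every time point. I will clear the stocks by centrifugation first, then set up the full mixture and versions missing ATG3, liposomes or ATP. I especially want the one missing ATG3, where the intermediate can accumulate beside membranes without being conjugated. Leaving out ATP prevents both modifications and tells me nothing about their overlap.

I cannot stop the samples with SDS, because that would dissolve the liposomes. Each aliquot goes straight into a spin at around 180,000 × g for 30 minutes. The reaction may continue meanwhile, so I will keep handling cold and consistent and treat the earliest times as approximate.

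As soon as the rotor stops, I will take off all the liquid, make pellet and supernatant up to matching volumes in sample buffer, and load the same volume of each side by side. I will stain with Coomassie, stay within the linear range and subtract local background. My new spreadsheet formula is 100 times the fast pellet band, divided by every LC3B band in the pair of lanes.

I will trust that pellet signal only if it depends on ATP, ATG3 and liposomes. Pellets from the latter two omissions will show background sticking. A fluorescent lipid will tell me whether the membranes came down, and I will spin longer or float them if necessary.

The overlap is known from long TECPR1 reactions, and its extent with ATG16L1 is uncertain. If the fast supernatant band is a negligible share of LC3B throughout, I can return to unfractionated samples.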